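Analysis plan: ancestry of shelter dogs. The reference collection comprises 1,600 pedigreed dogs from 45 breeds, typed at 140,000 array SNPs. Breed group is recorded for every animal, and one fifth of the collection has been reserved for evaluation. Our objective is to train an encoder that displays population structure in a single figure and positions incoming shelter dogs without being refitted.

Allele flipping will be the primary augmentation for contrastive training. Every view will receive its own per-marker flip probability, sampled uniformly up to a deliberately unrealistic 0.99. Selected homozygotes will become heterozygous, and selected heterozygotes will become either homozygote with even odds. Independently sampled masking will follow as a supplement.

We reject masking alone because it risks about fourfold more misclassification, even at high rates, possibly because untouched calls identify each dog. As support for this is limited, we will compare flipping, masking and both by three-nearest-neighbor assignment of the reserved animals.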